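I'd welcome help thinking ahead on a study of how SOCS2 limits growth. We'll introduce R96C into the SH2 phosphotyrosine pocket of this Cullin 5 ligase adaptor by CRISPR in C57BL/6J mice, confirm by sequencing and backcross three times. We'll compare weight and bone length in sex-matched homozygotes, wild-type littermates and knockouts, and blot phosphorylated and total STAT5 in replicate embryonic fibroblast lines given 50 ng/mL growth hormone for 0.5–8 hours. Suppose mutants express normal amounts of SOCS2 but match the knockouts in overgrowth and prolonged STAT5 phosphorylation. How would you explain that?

SOCS2 needs phosphotyrosine binding to restrain growth, and losing it is about as damaging as losing the protein.

Arg96 helps grip the phosphate on targets such as the activated growth hormone receptor. Without that contact, SOCS2 can neither occupy the receptor's signalling sites nor bring Cullin 5 to ubiquitinate it. STAT5 therefore stays phosphorylated longer, driving greater weight and bone length.

Could R96C instead disrupt ligase assembly? That is unlikely, because Elongin B/C and Cullin 5 bind the separate C-terminal SOCS box. A pocket substitution would probably have to misfold the protein to affect that, and normal SOCS2 levels argue against this. The ligase simply cannot find its substrate.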